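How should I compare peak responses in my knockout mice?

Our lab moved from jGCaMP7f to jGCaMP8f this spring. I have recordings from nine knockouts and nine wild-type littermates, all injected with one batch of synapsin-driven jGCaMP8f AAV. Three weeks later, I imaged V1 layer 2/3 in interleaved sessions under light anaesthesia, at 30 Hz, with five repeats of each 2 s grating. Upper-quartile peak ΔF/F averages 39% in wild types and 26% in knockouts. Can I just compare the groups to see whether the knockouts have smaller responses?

Best answer: Yes, an ordinary comparison between the groups is right.

An indicator switch causes trouble when new animals are judged against amplitudes obtained with the old sensor. For gratings imaged at 30 Hz, jGCaMP8f peaks are only around 0.4 times those of jGCaMP7f, even though its single-spike response is larger. Brief peaks get missed, and there is probably less build-up over spike trains. An old norm can therefore make healthy mice look impaired.

Your reference, however, is a group of littermates with the same indicator, stimulus and frame rate. No value crosses from one sensor to another, so you need no conversion. Proceed as usual:

1. Apply the same motion correction, segmentation and quality criteria to every recording, preferably blind to genotype.
2. Subtract 0.7 times the neuropil trace. Compute (F − F0)/F0, using the mean of the 0.7 s before each grating as F0.
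3. Find cells with a stimulus-evoked increase by one-way ANOVA at P < 0.01. Report the responsive fraction for each mouse, because a genotype can affect how many cells respond as well as how strongly.
4. Take each included cell's peak for its preferred grating, handling the five repeats identically throughout.
5. Calculate the 75th percentile within each animal. That gives nine values per group, since cells from one mouse are not independent replicates.
6. Plot those values and estimate the difference with a confidence interval. Welch's t-test is a reasonable choice, or use a model including litter if the mice come from several litters.

Your averages suggest a reduction of about one third, and the spread between animals will tell you how firmly you can claim it. Report it as a difference in peak calcium response, and state the indicator and frame rate so that readers can interpret the absolute values.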